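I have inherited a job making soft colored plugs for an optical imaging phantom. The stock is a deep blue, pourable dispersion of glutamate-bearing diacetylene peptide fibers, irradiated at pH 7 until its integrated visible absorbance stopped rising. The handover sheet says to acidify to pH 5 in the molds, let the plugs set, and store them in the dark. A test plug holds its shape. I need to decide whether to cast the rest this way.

The usual approach is to add acid until the fibers gel, and its flaw appears when irradiation comes afterward. Removing charge can leave diacetylene monomers less reactive, probably because they pack in an unsuitable geometry. If I had fresh monomer, I would begin with the neutral liquid and compare polymer absorbance across pH values before committing.

This stock, though, has already been irradiated to a plateau at pH 7. The covalent backbone exists, and nothing later in the procedure depends on making more of it. Mild acidification won't undo those bonds. Its only job is to bring the finished fibers together into a network, so there is no polymerization step left for it to impair.

I'll follow the sheet. I'll bring the dispersion evenly to pH 5, give every mold the same setting time, and check that the plugs come out intact. Since polydiacetylene color can respond to pH, I'll record the phantom's reference spectrum from a finished plug. Then the batch can go into dark storage.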